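Can asking a cell for more get you less? Bacteria can make the fluorescent protein smURFP along with the pigment it needs. Induce them strongly, and most chains end up empty, probably because pigment supply falls behind. Use a tenth of the inducer, and most are loaded. The functional fraction can fall as the input rises.

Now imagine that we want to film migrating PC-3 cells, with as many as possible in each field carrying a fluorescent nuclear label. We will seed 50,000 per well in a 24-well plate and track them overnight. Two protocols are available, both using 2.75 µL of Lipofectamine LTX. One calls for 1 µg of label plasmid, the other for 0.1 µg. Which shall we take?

You may favour the first, but plasmid is our inducer, and labelled cells are our functional fraction. PC-3 takes up plenty of DNA, and the excess probably trips sensors that shut expression down. That differs from running short of pigment, yet the curve bends the same way, and the larger dose should leave us fewer tracks per film.

For this line, a tenfold cut in DNA can lift positives from around two-fifths to over two-thirds. So take the second protocol. Keep the full lipid volume, and don't make up the difference with empty vector, which is foreign DNA too and may erase the gain. Since the evidence rests on one reporter, compare 0.05 to 1 µg with our label, checking that nuclei stay bright enough to follow.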